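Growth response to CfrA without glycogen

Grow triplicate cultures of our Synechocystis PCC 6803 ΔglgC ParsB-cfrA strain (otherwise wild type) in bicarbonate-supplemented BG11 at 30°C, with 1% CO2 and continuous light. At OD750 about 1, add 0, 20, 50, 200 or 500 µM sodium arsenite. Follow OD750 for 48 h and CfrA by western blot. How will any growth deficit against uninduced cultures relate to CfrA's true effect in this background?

My first thought is that arsenite rises along with CfrA, so toxicity could pass for a dose-dependent effect of the protein. Arsenite attacks thiols, and a strain without glycogen has less capacity to buffer metabolic stress. But how close are these doses to harmful ones? Synechocystis with an intact arsBHC operon tolerates arsenite into the low millimolar range, and this strain retains that system. The same signal that induces cfrA also induces the ArsB exporter. The top dose is severalfold below that range, and the lower doses are far below it.

Would losing glgC remove that margin? I see no direct reason, since export doesn't require glycogen. The mutant's main weaknesses appear in darkness, nitrogen starvation and excess light, whereas these are fairly dense, nitrate-fed cultures in continuous light. It would need to be several times more sensitive to affect the top dose, and tens of times more to affect the lowest. That seems unlikely.

I also wonder about promoter leakage, which would shrink the contrast if uninduced cells already made substantial CfrA. ArsR represses this promoter well, though, and the zero-arsenite lane on the western will show the baseline.

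I therefore expect any growth deficit to be a fair measure of the effect of inducing CfrA in the glycogen-deficient background, with little contribution from arsenite itself. It should follow the CfrA level on the blot and may plateau as induction saturates. The ΔglgC parent at 500 µM would be a simple confirmation, and I expect it to grow essentially normally.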